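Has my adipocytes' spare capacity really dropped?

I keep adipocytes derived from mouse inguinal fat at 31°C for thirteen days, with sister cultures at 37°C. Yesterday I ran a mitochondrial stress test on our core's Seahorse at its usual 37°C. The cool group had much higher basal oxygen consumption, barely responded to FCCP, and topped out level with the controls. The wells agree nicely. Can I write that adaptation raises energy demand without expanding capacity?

That conclusion needs another run, with both groups at 31°C. Warming cool-adapted adipocytes appears to bring them near their top rate, and it speeds up controls too. A maximum that is clearly higher at 31°C can therefore look ordinary at 37°C. The basal difference shows either way, and your weak FCCP response is a warning sign.

Put both groups on each of two plates, one for each assay temperature. Give them about 90 minutes without CO2 at that temperature, and titrate FCCP from 1 µM in all four conditions. Remove each well's rotenone/antimycin rate from its baseline and peak, normalize to DNA, and take peak minus baseline as spare capacity. Compare the groups within each plate, then test whether culture and assay temperature interact for each measure.

For now, you can write, "Basal respiration increased. Maxima were similar at 37°C, a condition that can mask an increase, so capacity and reserve remain unresolved." This behavior is documented from only one lab's mouse cultures, so let your own repeat tell you how much was hidden.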